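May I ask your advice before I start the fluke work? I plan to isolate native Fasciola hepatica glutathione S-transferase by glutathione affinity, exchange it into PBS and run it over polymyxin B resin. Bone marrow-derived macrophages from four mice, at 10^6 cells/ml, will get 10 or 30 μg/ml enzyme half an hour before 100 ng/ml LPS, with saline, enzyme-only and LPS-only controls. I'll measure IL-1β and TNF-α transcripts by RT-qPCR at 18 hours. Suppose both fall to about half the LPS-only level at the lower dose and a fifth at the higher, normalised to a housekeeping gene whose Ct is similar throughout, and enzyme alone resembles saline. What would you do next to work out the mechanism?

I picture the macrophage meeting the enzyme in PBS, sitting with it for half an hour, and then spending 18 hours responding to LPS. My first question is whether it is still healthy at harvest. Dying cells could make less cytokine message, but they would also lose housekeeping RNA. If cell loss explained a fall to a fifth, I would expect the housekeeping Ct to rise by over two cycles from equal culture fractions. Equalising RNA input could hide that, but normalisation would then still show less cytokine message per surviving cell. With a stable reference and an ordinary LPS dose, poisoning seems an unlikely explanation.

Could residual endotoxin have made the cells tolerant during the wait? Tolerance generally takes hours to develop, the preparation has been over polymyxin, and enzyme alone resembles saline, so I doubt it. I also wonder whether shed polymyxin could neutralise the LPS before the cell sees it. That would probably take hundreds of nanograms per millilitre or more after dilution into culture, which is unlikely from a washed, covalently coupled resin.

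I would therefore read this as real, dose-dependent suppression of the LPS response, and next locate where it acts. I would compare LPS with a TLR2 agonist such as Pam3CSK4, and compare pretreatment followed by washout with enzyme added an hour after LPS. Alongside that, I would measure IκBα degradation, p65 nuclear entry and p38 phosphorylation at 15 to 60 minutes. LPS-specific inhibition that disappears on washout would point towards LPS capture or interference at CD14 or TLR4, which a labelled-LPS binding assay could pursue. Inhibition of both agonists would suggest shared signalling, while intact early signalling would send me to IL-10 feedback or transcript stability. Finally, I would compare active and catalytically inactivated enzyme to learn whether transferase activity is needed.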